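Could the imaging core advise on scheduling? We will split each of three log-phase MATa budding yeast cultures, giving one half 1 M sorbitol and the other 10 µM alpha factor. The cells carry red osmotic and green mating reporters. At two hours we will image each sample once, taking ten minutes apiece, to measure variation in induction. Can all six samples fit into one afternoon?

Photobleaching is the usual concern in comparing brightness, but with a single exposure per field it has little chance to accumulate.

Strong stimuli held for hours raise another question, because cells that succumb can be misread as cells that signal differently. Removing an inhibitory receptor subunit from mouse hypothalamic neurons, for instance, can eventually kill them, probably through overexcitation, so a lesion gets taken for a signalling effect.

In yeast, 1 M sorbitol with 10 µM alpha factor kills about a third in two hours, and the dead can look red-positive. That calls for KCl and viability counts when both stimuli reach the same cells. Yours go into separate halves, and sorbitol alone is normally well tolerated.

Keep the sorbitol and book one ninety-minute slot. Start the six treatments fifteen minutes apart, beginning two hours before the slot, and image them in that order.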